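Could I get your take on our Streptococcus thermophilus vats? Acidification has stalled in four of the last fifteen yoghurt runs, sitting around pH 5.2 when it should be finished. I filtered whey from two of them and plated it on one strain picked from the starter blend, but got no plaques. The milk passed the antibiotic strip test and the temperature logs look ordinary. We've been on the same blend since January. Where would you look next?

Phage is still my best bet. A blend contains several strains, so the one you picked may simply be insensitive, and prolonged use of one blend lets phages build up in the plant.

The quickest check is an acidification test with the whole blend. Centrifuge whey from a stalled run and filter it at 0.45 micron. Inoculate known good, heat-treated milk at your normal rate and divide it three ways, adding 1 to 2% filtrate, the same amount of filtrate heated at 95°C for 15 minutes, or nothing. Follow pH at 42°C for six hours. A lag of about 0.3 units with only the unheated filtrate suggests phage, particularly if the effect survives dilution and a second passage.

- If it points to phage, switch to a phage-unrelated blend from your supplier and set up a rotation. Clean thoroughly before sanitising with peracetic acid or hypochlorite, and keep whey and rework away from inoculation. Check valves, seals and any whey-derived powders, since these phages can survive pasteurisation.
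- If both filtrates inhibit, or neither does but retained milk from a failed run acidifies slowly, suspect sanitiser carryover or an antibiotic your strip misses. Check rinse records and run a broad microbial inhibition test such as Delvotest.
- If milk and whey both pass, compare the starter lot with a fresh one, review storage and dosing, and check the vat with an independent thermometer. Look at a stained smear too, since scarce rods would suggest that the Lactobacillus is failing to finish the job.

To get plaques, test ten to twenty colonies from the blend, or the supplier's individual strains, on M17 with lactose and 10 mM calcium chloride. These phages often plaque poorly, so send frozen whey to the supplier for testing if plates stay blank. Meanwhile, see whether the four failures share a vat or came late in the day, as that would show you where to clean first.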